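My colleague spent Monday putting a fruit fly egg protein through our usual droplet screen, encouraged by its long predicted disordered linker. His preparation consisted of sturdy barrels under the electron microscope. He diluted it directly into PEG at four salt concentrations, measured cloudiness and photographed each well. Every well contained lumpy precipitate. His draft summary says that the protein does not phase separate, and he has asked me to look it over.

The conclusion is premature, because he screened only barrels. Assembly may immobilize the linker, so crowding can precipitate barrels whose free subunits would condense. He should use light scattering and circular dichroism to identify just enough urea to break up the barrels without unfolding the core. That urea must reach the protein before PEG and salt do, and remain at the chosen level after mixing. A value of 3 M is only a starting guess. If microscopy then reveals droplets, a nonassembling mutant that condenses without urea would indicate that disassembly was responsible.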